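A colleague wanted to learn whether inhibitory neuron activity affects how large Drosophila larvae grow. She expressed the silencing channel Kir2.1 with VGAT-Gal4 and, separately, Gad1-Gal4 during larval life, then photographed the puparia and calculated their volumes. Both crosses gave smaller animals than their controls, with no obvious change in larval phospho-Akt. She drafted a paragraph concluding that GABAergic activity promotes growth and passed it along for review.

Puparial volume reflects everything a driver silenced during larval growth. These drivers silence different, only partly GABAergic sets, and VGAT-Gal4, unlike Gad1-Gal4, also hits the growth-regulating insulin-producing cells (IPCs). Her matching volumes could therefore have different causes, whatever phospho-Akt shows.

An IPC contribution is unproven, so she should test Kir2.1 with Ilp2-Gal4, then repeat the VGAT-Gal4 experiment with Ilp2-LexA and LexAop-Gal80, checking that IPCs lose reporter expression. Against sex-matched controls, restored volume implicates IPCs, partial restoration suggests multiple sites, and unchanged smallness indicates other neurons, which need not be GABAergic.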